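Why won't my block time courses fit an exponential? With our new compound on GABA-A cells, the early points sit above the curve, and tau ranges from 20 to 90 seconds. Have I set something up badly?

Not necessarily. If you're plotting remaining current, early points above the fit suggest a lag, and my first suspect is compound arriving slowly. Assuming one concentration throughout, I'd consider these causes in order:

- Dead volume or adsorption to tubing delays delivery, making tau depend on flow, cell position and previous runs. Prime the line with compound, use short PTFE tubing and glass reservoirs, and fix the outlet position.
- Block may need open channels, so its rate varies with activation. Standardize GABA near EC50, then compare pulses every 20 and 60 seconds. Use-dependent block follows pulse number more closely than time.
- Desensitization or rundown adds a second decay. Record matched vehicle runs and correct for it before fitting.
- The compound may accumulate in the membrane or briefly potentiate before blocking. Early responses above control would suggest potentiation.

Start by timing exchange with diluted saline at an open pipette tip, although this won't reveal adsorption. Then compare freshly filled tubing with tubing primed for ten minutes. Refit from the measured arrival time with a free plateau, and try three concentrations on fresh cells. For simple binding, 1/tau rises linearly with concentration.

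If the misfit survives these checks, the kinetics probably involve several steps. Report time to half block and steady-state inhibition, allowing about seven minutes for your slowest cells to settle.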